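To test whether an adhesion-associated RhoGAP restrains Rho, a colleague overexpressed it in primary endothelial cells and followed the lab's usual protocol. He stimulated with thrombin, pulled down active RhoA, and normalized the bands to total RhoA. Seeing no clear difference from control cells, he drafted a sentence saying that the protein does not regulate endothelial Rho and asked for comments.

The normalization is sound, but the conclusion goes beyond the assay. A GAP such as DLC1 can prevent Rho activation at the basal membrane while leaving bulk RhoA-GTP undiminished. More blots would share the same blind spot.

He should examine that membrane in living cells:

1. Coexpress low levels of dT-2xrGBD, a relocation sensor for endogenous active Rho, with GFP, the tagged GAP or its catalytically dead mutant.
2. Seed equally on fibronectin-coated glass, and use total internal reflection fluorescence with focus lock and a fixed angle.
3. Acquire images 10 seconds apart, spanning 3 minutes before thrombin and 12 after.
4. Calculate F(t)/F0, the background-subtracted footprint mean divided by its prestimulus value. Compare constructs at about 2 minutes over at least three independent experiments, checking for contraction or detachment.

Recruitment in both controls but not with the active GAP, alongside preserved activation in a parallel pull-down, would support local inhibition. It would not prove action at adhesions. For now, his sentence should say only that he detected no change in total RhoA-GTP.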